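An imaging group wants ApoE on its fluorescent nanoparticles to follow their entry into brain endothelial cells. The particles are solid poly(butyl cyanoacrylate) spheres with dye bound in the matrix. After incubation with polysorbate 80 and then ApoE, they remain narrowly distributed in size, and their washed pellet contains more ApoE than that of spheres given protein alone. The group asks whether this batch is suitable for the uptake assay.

Light scattering reflects particle motion in buffer, and pellet protein reflects adsorption. Neither signal requires that a particle can enter cells. It follows that both can look excellent for electrostatic siRNA polyplexes whose uptake polysorbate 80 has abolished, which is why those receive ApoE directly.

These spheres, however, have a solid matrix and do not depend on polymer pairing with RNA. For such particles, polysorbate is an established ApoE anchor, and the extra binding is the intended result. Keep the precoat and run the assay as planned, alongside spheres without ApoE.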